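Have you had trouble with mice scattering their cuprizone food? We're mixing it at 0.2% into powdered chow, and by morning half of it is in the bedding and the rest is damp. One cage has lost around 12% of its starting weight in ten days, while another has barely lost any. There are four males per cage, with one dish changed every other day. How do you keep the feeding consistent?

Scattering is common with powder, and uneven intake probably explains your cage difference. Use a heavy feeding jar with a perforated insert, give about 5 g per mouse, and replace it daily, well away from the spout. Mix the cuprizone into a little chow first, then dilute stepwise to avoid hot spots.

Around 10% weight loss is typical early on, but weigh that cage daily against your humane endpoint and check for fighting or a blocked bottle. The steady cage may be underdosed, so look for leftover ordinary chow.

If spillage continues, use commercial cuprizone pellets for the next cohort, piloting them first because demyelination with pellets varies between labs. Either way, confirm callosal demyelination in every cage.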